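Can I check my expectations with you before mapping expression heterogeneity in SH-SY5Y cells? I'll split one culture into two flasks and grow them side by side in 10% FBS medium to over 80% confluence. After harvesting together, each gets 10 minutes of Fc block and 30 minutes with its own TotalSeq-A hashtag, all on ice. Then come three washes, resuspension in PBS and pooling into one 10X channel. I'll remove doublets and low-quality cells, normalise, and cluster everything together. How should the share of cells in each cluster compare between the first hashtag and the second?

Let's follow a cell through the experiment. It leaves a shared parent culture, lands at random in one flask, and grows in the same medium as its relatives next door. SH-SY5Y cells vary in cell-cycle phase and in neuroblastic or more adherent character, but each flask receives a large sample of that mixture.

Could the separate flasks create their own subpopulations? Above 80% confluence, our cell feels crowding and may slow its cycle, so unequal seeding could shift the cycling fraction slightly. To create a flask-specific cluster, though, we would need a substantial difference in density, feeding or harvesting. Side-by-side growth and a joint harvest make that unlikely, and sharing one channel removes capture and library batch differences.

Next, our cell is detached, loses its neurites and may begin a stress response. It then spends 40 minutes on ice, where transcription largely stops, before three washes and a wait in PBS. We may see some stress transcripts or lose fragile cells, but its underlying identity should survive, and both samples experience the same treatment.

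Meanwhile, the hashtags bind CD298 and beta-2-microglobulin. Neuroblastoma cells often display little of the latter, but CD298 should support labelling. Both hashtags use the same antibodies with different barcodes, so any weakly stained subtype would lose assignments from both samples similarly.

We should therefore expect each cluster to contain about the same share of the first hashtag's cells as of the second's, with the two intermingled on the embedding. With a few thousand cells per hashtag, differences of roughly one to three percentage points in the larger clusters would be unremarkable. We should compare fractions within each hashtag, since uneven pooling will shift raw counts. That agreement would show that the heterogeneity is reproducible between flasks under these culture and handling conditions.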